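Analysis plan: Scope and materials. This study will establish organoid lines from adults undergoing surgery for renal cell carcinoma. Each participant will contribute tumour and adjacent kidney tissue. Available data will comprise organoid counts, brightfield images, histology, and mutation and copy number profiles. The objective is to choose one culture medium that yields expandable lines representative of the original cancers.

Media will be judged by selectivity, because maximising yield can reward overgrowth by normal epithelium. Mutations will not determine the recipe, as they can mispredict growth factor dependence.

Primary analysis. Both tissues will be plated at equal density in complete medium and in each single-factor withdrawal. For every sample, we will calculate R as the day-14 count without the factor divided by the count in complete medium. Tumour and normal values will be compared within participants.

Decision rule. Factors with tumour R near one will be candidates for removal, especially where normal R falls. We expect to remove A83-01 and R-spondin1, which mainly benefit normal kidney, and retain EGF, which most tumours require. Altered morphology will prompt review regardless of counts. Rare subtypes will be assessed separately.

Validation. Combined withdrawals will be followed over several passages to detect redundancy. Separate cultures provide only indirect evidence about competition, so lines will also be compared with parental histology and genomic profiles. Declining mutant allele fractions will be flagged as possible normal overgrowth.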